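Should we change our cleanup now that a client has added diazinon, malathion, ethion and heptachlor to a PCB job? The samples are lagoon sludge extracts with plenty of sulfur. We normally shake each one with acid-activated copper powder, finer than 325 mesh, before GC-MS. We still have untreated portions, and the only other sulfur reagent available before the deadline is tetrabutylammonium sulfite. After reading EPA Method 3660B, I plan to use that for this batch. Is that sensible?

Copper that passes 325 mesh has particles smaller than about 45 µm, so yours is the kind of fine powder that the EPA warning covers. Your plan is sensible.

People go wrong when they extend that warning to 10–40 mesh granules, about 0.4–2 mm across. Once acid-activated and thoroughly rinsed, those can leave more than four-fifths of these pesticides in solvent after a refrigerated night, so rejecting them is premature. You have no granules, and there is no reason to expect such recoveries from your powder.

Take the untreated portions through the sulfite procedure as Method 3660B describes it. That reagent recovers some compounds poorly, so include the usual checks for new analytes. Prepare triplicate spiked extracts with matching untreated portions, and add the internal standard once cleanup is finished. Normalize each response to that standard, subtract the native contribution, and express the treated value as a percentage of the untreated one. Carry a blank through as well, and inspect m/z 64 and 256 for leftover sulfur before reporting.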